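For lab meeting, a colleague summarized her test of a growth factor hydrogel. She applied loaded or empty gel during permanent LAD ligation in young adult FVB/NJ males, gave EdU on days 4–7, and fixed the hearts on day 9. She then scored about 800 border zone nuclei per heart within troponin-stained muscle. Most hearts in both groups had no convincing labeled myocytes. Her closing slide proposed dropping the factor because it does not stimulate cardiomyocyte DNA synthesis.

Labeling during the first week is customary, but it samples these cardiomyocytes before most of their DNA synthesis begins. The untreated response peaks near days 12–15, at roughly ten or more times the early level. Her empty fields cannot tell us whether the factor enhances it.

Because the peak is only loosely established and treatment could move it, she should pilot both gels with staggered four-day windows over three weeks, including days 12–15. Every cohort should receive 200 µg EdU intraperitoneally daily and be harvested two days after its final dose.

She also needs larger counts. Controls will reach only about 0.5% in the border zone, so 800 nuclei would yield around four positives. About 5,500 brings counting error down to 20%. She should separately score some 1,300 surviving myocyte nuclei inside the infarct, where labeling approaches 2%.

Finally, a Tnnt2 intronic probe should replace troponin, which can misassign adjacent interstitial nuclei. She can then compare the labeled percentages over time, with mice as replicates, before deciding the factor's future.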